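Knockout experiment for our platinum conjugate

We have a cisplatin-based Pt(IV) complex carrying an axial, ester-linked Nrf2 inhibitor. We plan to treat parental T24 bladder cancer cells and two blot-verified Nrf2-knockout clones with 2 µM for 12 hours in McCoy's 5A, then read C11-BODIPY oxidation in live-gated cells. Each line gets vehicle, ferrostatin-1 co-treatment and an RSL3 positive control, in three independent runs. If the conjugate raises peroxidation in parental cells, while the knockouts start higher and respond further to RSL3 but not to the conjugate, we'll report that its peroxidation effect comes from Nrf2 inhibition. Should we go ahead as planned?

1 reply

The first thing I'd ask about a knockout that starts high and doesn't move is whether the probe has hit its ceiling. Your RSL3 response would answer that, and ferrostatin-1 ties the signal to lipid radical chemistry. Two verified clones also make a clonal accident reasonably unlikely. Live gating could hide the most oxidized cells if they die early, but you would expect some shift among survivors and a conspicuous loss of viable events.

Then there's the platinum, since released cisplatin can itself promote peroxidation. Ordinarily I'd expect Nrf2-null cells to be more vulnerable to that, so their failure to respond would favour your interpretation. But that argument, like the knockout test generally, depends on both genotypes seeing the same active drug.

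Your compound makes that doubtful. Pt(IV) has to be reduced to release cisplatin and the axial ligand, and Nrf2 supports the cell's reducing capacity through glutathione synthesis, NADPH supply and the thioredoxin system. Deleting it may therefore slow activation as well as remove the target, though findings on this vary from lab to lab. Cellular reductants would still be plentiful relative to a 2 µM dose, but excess doesn't guarantee complete conversion of a slowly reduced complex within 12 hours. The traces of ascorbate and glutathione in McCoy's can't be relied on to even things out. You could get exactly your predicted pattern if platinum causes the peroxidation in parental cells while the knockouts leave more conjugate intact. RSL3 needs no reductive activation, so it wouldn't expose this.

I'd go ahead with one addition: run the free inhibitor, cisplatin and their combination alongside the conjugate in all three lines, at doses approximating its Nrf2 inhibition and platinum delivery in parental cells. If the inhibitor or mixture reproduces the parental response and the knockouts stay flat, your attribution is well supported. If the knockouts respond to cisplatin or the mixture while ignoring the conjugate, withhold the claim. Unequal activation is only a risk, but I'm quite sure the present design can't distinguish it from your mechanism.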